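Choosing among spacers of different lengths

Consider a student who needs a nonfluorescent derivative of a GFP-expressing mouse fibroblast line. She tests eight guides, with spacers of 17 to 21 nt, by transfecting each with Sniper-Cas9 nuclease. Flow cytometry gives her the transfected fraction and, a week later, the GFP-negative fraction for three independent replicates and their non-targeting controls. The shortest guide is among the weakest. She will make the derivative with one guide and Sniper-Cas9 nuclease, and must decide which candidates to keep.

Most people would first rank the guides and keep the strongest, and here that is correct. Such rankings mislead when guides are destined for paired D10A nickases, because a poor cutter, including a truncated guide, may work well with a partner. This student's final editor is the nuclease she tested, so her measurements apply directly. She should score each well as (GFP-negative fraction − background) / transfected fraction, average the replicates and discard the clearly weaker guides, including the shortest. She then confirms the leader by repeating the transfection and sequencing its target.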